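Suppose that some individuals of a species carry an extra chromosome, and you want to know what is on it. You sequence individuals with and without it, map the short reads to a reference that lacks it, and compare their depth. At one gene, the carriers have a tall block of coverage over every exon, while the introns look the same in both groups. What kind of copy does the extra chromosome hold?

Those blocks arise when a copy contributes aligned reads only from its exons. Perhaps it has no introns, as in a retrocopy. Or perhaps its introns are present but too changed for short reads to align. Depth cannot tell you which. So map long genomic reads, and look for extra coverage running through introns crowded with variants. That indicates a complete duplicate. Then realign the candidates separately with a splice-aware tool, including clipped and unmapped reads, and look for exons joined directly. Skip that second pass, and you can overlook a real retrocopy.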